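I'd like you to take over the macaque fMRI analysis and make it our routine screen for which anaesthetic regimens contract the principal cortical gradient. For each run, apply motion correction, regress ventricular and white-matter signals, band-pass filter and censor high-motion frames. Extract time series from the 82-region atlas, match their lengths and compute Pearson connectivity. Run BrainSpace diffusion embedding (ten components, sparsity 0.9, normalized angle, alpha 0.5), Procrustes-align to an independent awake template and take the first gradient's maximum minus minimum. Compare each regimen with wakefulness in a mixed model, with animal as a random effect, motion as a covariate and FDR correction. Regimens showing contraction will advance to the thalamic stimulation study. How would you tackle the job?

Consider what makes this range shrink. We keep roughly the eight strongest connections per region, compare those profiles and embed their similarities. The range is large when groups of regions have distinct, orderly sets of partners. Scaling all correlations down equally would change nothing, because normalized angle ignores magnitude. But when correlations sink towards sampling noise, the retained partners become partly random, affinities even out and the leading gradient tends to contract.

That limits claims about mechanism, but an advancing regimen will be examined again, whereas one that shows nothing is dropped for good. So could organisation change while this range barely moves? Changes among the discarded nine tenths of connections are largely invisible, and normalized angle gives even regions with no shared partners an affinity of 0.5, which flattens the matrix. Nothing in the plan tests whether the answer depends on those choices.

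These are standard settings, and inspection alone cannot show that they are inadequate. It has been found experimentally with roughly eighty regions that they can miss anaesthetic contraction which appears with cosine similarity or with half or more of the connections retained. Changing alpha does little. The evidence is modest, and lost contrast is only a possible explanation.

Before comparing conditions, I would fix cosine at 10% density as the analysis that selects regimens, provided every affinity graph is connected, and otherwise raise density throughout. Alongside it we would run normalized angle at 10%, 50% and 90% density, reporting all standardized effects and whether their directions agree. The preprocessing, alignment and mixed model can stay.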